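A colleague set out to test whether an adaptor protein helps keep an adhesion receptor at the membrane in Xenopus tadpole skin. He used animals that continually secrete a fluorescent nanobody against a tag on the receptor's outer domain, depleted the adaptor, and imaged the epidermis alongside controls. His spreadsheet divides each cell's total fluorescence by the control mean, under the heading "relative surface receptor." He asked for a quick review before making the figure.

That heading could reverse the conclusion, making reduced uptake look like lost surface receptor. Constantly supplied nanobody enters with the receptor and can provide most of the fluorescence despite acidity and degradation. Blocking entry then dims cells, even as surface receptor rises.

First compare summed punctate and diffuse signal in controls, checking puncta against Rab7 and AP-2. If internal signal dominates and depletion lowers both intensity and puncta density, suspect impaired endocytosis. This behavior is not established in tadpoles, so check distribution with a direct endogenous tag.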